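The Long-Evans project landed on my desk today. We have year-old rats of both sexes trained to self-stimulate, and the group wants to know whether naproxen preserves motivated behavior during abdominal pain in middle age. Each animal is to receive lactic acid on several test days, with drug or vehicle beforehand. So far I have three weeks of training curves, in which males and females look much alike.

One bottle of acid for everybody would be convenient, but those curves can't tell me whether it would affect both sexes equally. Young Fischer 344 females need roughly a third of the male concentration, 1.8% against 5.4%, for a comparable fall in maximal rate. The male strength can all but stop them responding, with recovery still incomplete after a fortnight. A weak shared solution has its own cost, since naproxen could look better in whichever sex was less challenged.

I can't simply borrow that ratio. My strain and age differ, labs disagree, and the lasting suppression is poorly documented. I have to measure it here.

I'll wait for five sessions with fitted maximal rate and half-maximal frequency within 15% of their means. Then I'll work upward from dilute acid in a few rats per sex, subtracting post-injection from pre-injection maximal rate, until both sexes show a similar partial drop. Nobody gets reinjected until back at their original baseline, because a same-day subtraction conceals lingering impairment. I'll report naproxen's effect within each sex, beside the concentration used.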